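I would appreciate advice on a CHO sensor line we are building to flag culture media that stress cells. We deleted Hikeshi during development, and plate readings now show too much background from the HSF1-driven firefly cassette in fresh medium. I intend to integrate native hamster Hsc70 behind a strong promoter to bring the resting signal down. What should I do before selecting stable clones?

Your background arises in two stages. Nuclear HSF1 drives transcription of the cassette, and the resulting luciferase works in the cytoplasm until it unfolds or is degraded. Deleting Hikeshi restricts Hsc70's access to the first stage while leaving it free to assist the enzyme. A strong promoter will not repair that, and your background could get worse.

Start by attaching a classical nuclear localization signal, giving the chaperone a route through importin-α/β. Compare several transient doses with native and export-tagged versions, and check where each protein sits. Try putting Hikeshi back as well.

Next, repeat those doses in cells making the same luciferase constitutively, and use their light as the denominator for your sensor readings. Expose duplicate wells to 25 μg/ml cycloheximide for two hours. If chaperone increases the ratio of treated to untreated light, the enzyme is lasting longer.

Integrate whichever construct reduces both background and Dnajb1 mRNA. Neither the increase nor its proposed mechanism is established in hamster cells, and behavior under stress needs its own test.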